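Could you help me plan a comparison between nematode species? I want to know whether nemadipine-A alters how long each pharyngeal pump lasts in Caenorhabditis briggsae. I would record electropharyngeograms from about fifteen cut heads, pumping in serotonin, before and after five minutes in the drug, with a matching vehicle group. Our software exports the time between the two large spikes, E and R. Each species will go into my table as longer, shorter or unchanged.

An entry of "unchanged" taken straight from that export could miss a longer contraction. In paced wild-type C. elegans, this drug lengthens contractions on video, while E-to-R in briefly treated heads can show no change. Limited evidence suggests that the small r spike after R, marking terminal bulb repolarization, reveals the difference. Results vary between labs, and the mismatch is not established in unpaced C. briggsae, but checking your traces costs little.

Have someone blind to treatment mark E, R and r by hand on the same pumps. Calculate each head's change in E-to-R and R-to-r, and compare drug with vehicle using two-sided tests. Leave an indistinct r as missing, never fill it in with R, and give the scorable fraction for each group. If r is mostly unreadable, film the grinder or label the entry as E-to-R only.

If R-to-r shifts, put E-to-r in your table as well. If only E-to-R shifts, use that. If neither moves, raise the dose or extend the exposure before writing "unchanged."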